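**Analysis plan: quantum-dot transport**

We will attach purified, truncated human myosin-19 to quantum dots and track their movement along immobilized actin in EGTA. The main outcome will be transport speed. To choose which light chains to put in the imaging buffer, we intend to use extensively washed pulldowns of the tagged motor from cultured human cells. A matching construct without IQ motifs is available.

**Candidate selection.** Pulldowns will be run side by side in 1 mM EGTA and 1 mM calcium, each against the IQ-free construct. Enrichment in either will qualify a light chain. EGTA alone would select RLC12B and miss calmodulin, which this motor needs for full gliding speed even in EGTA. Choosing supplements from that list would risk measuring transport by motors short of light chains.

**Preparation check.** We will coexpress both chains with the motor and add calmodulin during purification. Before tracking, we will measure gliding in EGTA with 4 µM added calmodulin. We will record speed as well as uniformity, since a slow motor can still move filaments smoothly.

**Excluded additions.** Calcium will stay out of the motility buffers because it slows myosin-19. Extra RLC12B will also be omitted, because it reduces calmodulin-supported gliding speed in EGTA.

**Primary measurement.** The 4 µM concentration applies to gliding, while quantum-dot transport works with 20 µM. We will therefore report transport speed in EGTA with 20 µM calmodulin as the only light-chain supplement.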